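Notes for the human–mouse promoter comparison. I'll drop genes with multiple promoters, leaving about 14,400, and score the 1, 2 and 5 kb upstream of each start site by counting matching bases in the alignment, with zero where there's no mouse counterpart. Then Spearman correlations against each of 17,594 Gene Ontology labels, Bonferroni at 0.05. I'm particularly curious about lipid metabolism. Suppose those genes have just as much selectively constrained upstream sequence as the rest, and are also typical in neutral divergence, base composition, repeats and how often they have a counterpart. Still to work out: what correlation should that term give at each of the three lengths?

A base upstream of a lipid gene is retained or lost according to the mutation and selection it has experienced since the two lineages split. It then counts only if it can still be aligned. Your assumptions make constraint, neutral change and alignability typical, so nothing systematically moves these genes up or down the ranking.

The zeros could create a correlation if lipid genes lacked counterparts unusually often, but you have excluded that. Ties and a rare binary label limit the attainable correlation without giving it a sign. Constrained bases could also lie unusually close to the start site, favouring the 1 kb score, but that requires a consistent positional difference across the category, and nothing here suggests one.

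Expect a correlation of about zero at 1, 2 and 5 kb. With 14,400 genes, the null standard error is about 0.008, so values will usually fall within ±0.016. Your Bonferroni threshold is about 2.8 × 10⁻⁶, requiring an absolute correlation of roughly 0.04, so the term should be nonsignificant at every length. Because the windows are nested, their small chance deviations may well share a sign. That result means lipid promoters are as conserved as the rest.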